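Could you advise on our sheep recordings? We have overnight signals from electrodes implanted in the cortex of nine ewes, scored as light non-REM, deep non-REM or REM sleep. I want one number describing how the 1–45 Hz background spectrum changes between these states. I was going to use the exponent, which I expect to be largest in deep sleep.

Use knee frequency as your leading candidate. Fit log10 P(f) = b − log10(k + f^χ), allowing for peaks, and compare k^(1/χ) between states within each ewe. A lower knee steepens a straight-line fit even when χ stays constant. In human intracranial recordings, χ appears nearly equal across N2, N3 and REM, following neither broadband nor 30–45 Hz slopes, while the knee drops markedly in N3. That evidence is exploratory and may not extend to sheep, so confirm that your log-log spectra bend within range, and report χ too.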